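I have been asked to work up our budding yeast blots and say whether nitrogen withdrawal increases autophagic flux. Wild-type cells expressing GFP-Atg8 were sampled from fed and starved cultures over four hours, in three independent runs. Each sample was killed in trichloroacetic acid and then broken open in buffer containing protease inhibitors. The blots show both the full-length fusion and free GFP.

The routine approach is to trust the response of healthy wild-type cells, and its weakness appears when those cells spend time in a lysosomal inhibitor. The drug can create reporter signal unrelated to autophagy, so its exposure has to be capped using an autophagy-null strain. Our inhibitors, however, first met the cells after they were dead. They only protected the extract, and there is no live exposure for me to calibrate.

I will therefore analyze the blots normally. GFP resists vacuolar digestion, so its release tracks delivery of the fusion to the vacuole. Using unsaturated images, I will subtract background and calculate free GFP/(free GFP + GFP-Atg8) for every lane. I will plot that fraction against time and compare fed with starved cultures within each run, treating the three runs as my replicates.

I will also show both band intensities against a loading control, since starvation can change reporter abundance. If the cleaved fraction consistently climbs faster without nitrogen, I will report a relative increase in flux.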